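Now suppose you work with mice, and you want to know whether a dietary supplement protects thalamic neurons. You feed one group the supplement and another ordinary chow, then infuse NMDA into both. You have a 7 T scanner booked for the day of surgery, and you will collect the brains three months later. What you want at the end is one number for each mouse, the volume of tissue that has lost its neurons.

Your first instinct is probably to stain with cresyl violet and draw around the scar at low power. But that dye shows glia too, and they hide where the neurons stop. Expect to see perhaps half the lesion, and less as the scar fades. A supplement that merely reduced gliosis could look protective.

So label the neurons themselves with NeuN. Cut at 40 µm, pick a random start, and outline the territory without neurons on every fourth section. Multiply the total area by 0.16 mm, and you have your number.

What about the scanner? Take a T2 image at one hour. In rats, that is when the bright region is biggest, and vehicle barely shows. It tells you the infusion worked, but it spans something like five times the tissue that finally dies. Use it to refine your surgery in untreated mice, because in supplemented animals a weak signal might mean protection.

These proportions come from rats, and even there laboratories disagree. Check scan timing in your own mice, include vehicle controls, and compare both stains on neighbouring sections.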